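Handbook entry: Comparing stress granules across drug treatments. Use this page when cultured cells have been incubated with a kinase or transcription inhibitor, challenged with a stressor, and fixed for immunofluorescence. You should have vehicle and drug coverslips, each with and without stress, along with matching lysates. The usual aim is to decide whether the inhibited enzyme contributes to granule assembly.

Granule images record the condensation of mRNA released from polysomes. Drugs can send nuclear RNA-binding proteins into the cytoplasm, where they are thought to keep that mRNA soluble. Both actinomycin D and the PKR inhibitor C16 relocate HuR and TIA-1, and an hour of 5 μM C16 can nearly eliminate granules with eIF2α phosphorylation intact.

1. Stain HuR in every condition, even if your stressor uses a different kinase, because signaling alone cannot predict suppression.
2. Divide each cell's mean nuclear intensity by its mean cytoplasmic intensity. This is the essential check, since values below vehicle reveal relocation.
3. Score granules with endogenous YB-1, because HuR and TIA-1 backgrounds change.
4. Blot phosphorylated eIF2α. Persistence without granules places the block downstream or in parallel.
5. Vary dose and pretreatment time to find target inhibition without HuR movement, or use genetic depletion. Otherwise, granule loss cannot be assigned to the enzyme.

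The link to relocation is correlative and comes from one cell line, so plot granule signal against the HuR ratio in yours.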